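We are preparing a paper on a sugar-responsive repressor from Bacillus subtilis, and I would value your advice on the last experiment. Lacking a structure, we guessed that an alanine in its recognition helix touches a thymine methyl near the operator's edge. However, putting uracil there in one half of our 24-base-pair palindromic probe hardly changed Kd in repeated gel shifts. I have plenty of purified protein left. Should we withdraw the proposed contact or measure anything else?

Results like yours come about when a methyl contributes little, but apparently also when its removal lets the complex settle into another, similarly stable arrangement. Support for the second route is slim, yet your titrations cannot exclude it.

Spend the protein on two experiments. First, lengthen the probe to about 60 base pairs and prepare T:A, U:A, C:G and 5-methyl-C:G versions in that half-site. Titrate each repeatedly, using competition for unstable complexes. Ask whether RT ln[Kd(C)/Kd(5-methyl-C)] exceeds error even though RT ln[Kd(U)/Kd(T)] does not.

Second, label the T, U and methylcytosine probes at a single end and compare their DNase I patterns, first as naked DNA and then at saturation. A uracil-specific change seen only with repressor means that your original test compared different complexes.

Keep methyl recognition in the paper if methylating cytosine restores binding with a native footprint, although this cannot prove that the alanine touches it. Withdraw the proposal if neither comparison shows an effect, specificity persists and the footprints agree. Loss of specific binding to both cytosine probes is inconclusive.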